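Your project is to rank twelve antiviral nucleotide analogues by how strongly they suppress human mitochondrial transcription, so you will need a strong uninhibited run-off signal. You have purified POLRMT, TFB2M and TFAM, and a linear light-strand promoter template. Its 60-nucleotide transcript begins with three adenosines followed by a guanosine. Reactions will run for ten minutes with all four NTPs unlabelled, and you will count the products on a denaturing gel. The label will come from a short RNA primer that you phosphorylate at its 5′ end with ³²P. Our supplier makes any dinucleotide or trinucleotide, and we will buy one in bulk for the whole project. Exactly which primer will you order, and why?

The transcript begins AAAG, and the only radioactivity is on the primer. Any transcript that starts from ordinary ATP is therefore invisible, so a strong signal depends on the primer winning the start site.

The customary choice is a dinucleotide matching the first two positions, here ApA. That works comfortably when the label enters during elongation, or when the competing initiating nucleotide is scarce. Your reactions need enough ATP to finish the transcript, and ATP can fill both of those positions itself. ApA offers only two weak base pairs and can sit in two registers within the three-base run. A trinucleotide should compete better through its additional pairing and stacking.

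That leaves the question of which three bases. AAG is tempting, because its guanosine provides a stronger pair and fixes the register. However, it covers positions two to four, leaving the normal first position empty and requiring the polymerase to make its first addition at position five. Better pairing in a free duplex need not mean better priming in a promoter complex, where POLRMT and TFB2M hold the template in place. A primer reaching upstream has a similar uncertainty.

AAA covers positions one to three and mimics the natural early product. Its next nucleotide is GTP, whose addition should anchor the register. Slippage on the adenosine run remains possible, but with GTP present I expect extension to dominate, and a product one base longer can be counted with the run-off. The added phosphate should be tolerated, since that end normally carries a triphosphate. Competition from ATP will persist, but at fixed nucleotide concentrations it also applies to your uninhibited reference.

I would order the RNA trinucleotide 5′-ApApA-3′, with free hydroxyls at both ends, so that kinase can label one and POLRMT can extend the other. Before committing to bulk, test a small batch in the uninhibited ten-minute reaction at your intended NTP concentrations. I am fairly confident in this choice, though less sure of the absolute signal strength.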